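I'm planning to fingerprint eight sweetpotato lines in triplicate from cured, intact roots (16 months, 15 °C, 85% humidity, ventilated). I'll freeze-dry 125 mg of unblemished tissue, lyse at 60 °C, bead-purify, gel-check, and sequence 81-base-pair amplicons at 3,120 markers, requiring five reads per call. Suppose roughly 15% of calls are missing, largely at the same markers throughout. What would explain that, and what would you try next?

Missing calls can follow either samples or markers, and the two patterns point to different causes. Here the equivalent of roughly 470 markers fails, largely the same ones across lines and replicates.

The obvious difference from the fresh leaf usually used for such panels is 16 months of storage. However, a sound, cured root at 15 °C and high humidity is living tissue that maintains its DNA. Fragmentation would have to reduce that DNA to a few hundred bases or less to seriously hurt an 81-base-pair target, which would be obvious on the gel. Inhibitors surviving bead purification would tend to depress whole samples, varying between roots. Because every root shares the same history, a uniform penalty would not show in comparisons among them and could push weak markers below threshold. Even so, it would have to be substantial, and nothing described suggests it.

The lines also differ from the sequences used to design the panel. Sweetpotato is a diverse hexaploid, so some primer sites will be mismatched or absent, while other assays simply amplify poorly in a multiplex. These deficits recur in every sample, and a fixed five-read cutoff converts them into the same missing calls. Failure in all lines suggests a weak assay, whereas failure in all three replicates of particular lines suggests sequence variation.

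The likeliest explanation is therefore marker-specific panel performance combined with the depth cutoff, with storage contributing little. The next step is to inspect raw counts at the failing markers. Those with one to four reads may be rescued by deeper sequencing, while those at zero in otherwise deep libraries should be dropped or redesigned. Fresh leaf DNA from two or three of the lines, run at matched depth, should lose largely the same markers. The remaining 2,600 or so are ample for fingerprinting once replicate agreement is confirmed, although exact dosages need far more than five reads.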